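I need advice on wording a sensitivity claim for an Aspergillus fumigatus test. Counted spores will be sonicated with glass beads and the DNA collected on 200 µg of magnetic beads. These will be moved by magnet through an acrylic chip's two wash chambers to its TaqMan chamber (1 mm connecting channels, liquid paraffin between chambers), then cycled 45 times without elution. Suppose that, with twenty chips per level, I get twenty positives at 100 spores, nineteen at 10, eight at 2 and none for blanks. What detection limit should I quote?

Quote a detection limit of 10 spores per test. You could write: "The analytical limit of detection, defined as the lowest tested input detected in at least 95% of replicates, was 10 A. fumigatus spores per test (19/20). Detection was 20/20 at 100 spores and 8/20 at 2 spores, with 0/20 blanks positive."

The levels agree well with each other. On a simple model in which each spore has an independent chance of being detected, 40% detection at 2 spores predicts roughly 92% at 10. Twenty replicates give limited precision, so include the 95% confidence interval for 19/20, which is about 75% to 99.9%.

Some beads may stay behind at the water-paraffin interfaces, but that would undermine the claim only if you had measured sensitivity with DNA placed directly in the reaction chamber. Your counted spores go through lysis, capture and every transfer, so any loss is already included in the hit rates. The figure of 10 spores needs no correction.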